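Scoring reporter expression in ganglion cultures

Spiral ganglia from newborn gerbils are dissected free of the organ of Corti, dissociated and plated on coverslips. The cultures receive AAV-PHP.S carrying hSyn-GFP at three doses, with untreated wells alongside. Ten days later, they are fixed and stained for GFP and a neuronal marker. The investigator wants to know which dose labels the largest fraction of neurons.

The natural first step is to divide the number of GFP-positive neurons by the total number of neurons, and here that is correct. More is needed when this vector is injected into a neonatal cochlea, where most inner hair cells can express it despite hSyn. Thick sections perpendicular to the modiolus are then used to count both populations. These cultures, however, were prepared without the organ of Corti, so they contain no hair cells. Count randomly chosen fields directly on the coverslips, set the GFP threshold from untreated wells, and compare doses across independent preparations.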